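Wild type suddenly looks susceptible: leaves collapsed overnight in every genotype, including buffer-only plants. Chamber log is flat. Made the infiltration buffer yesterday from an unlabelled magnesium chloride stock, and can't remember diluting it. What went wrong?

Most likely the stock went in undiluted. At 1 M, magnesium chloride is a hundred times the usual 10 mM and will collapse leaves through salt and osmotic injury. Damage in buffer-only plants means this run says nothing about susceptibility.

1. Discard the buffer and unlabelled stock, and make fresh 10 mM from the solid (2.03 g of hexahydrate per litre), keeping a little old buffer to test.
2. Infiltrate spare leaves with old buffer, new buffer and water. Collapse with only the old buffer by tomorrow confirms the culprit. A conductivity meter is quicker, as 10 mM reads roughly 2 mS/cm.
3. If all three cause damage, try a new syringe and gentler pressure.

Repeat with fresh plants and inoculum. Healthy infiltrated leaves should lose their soaked appearance within a couple of hours.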